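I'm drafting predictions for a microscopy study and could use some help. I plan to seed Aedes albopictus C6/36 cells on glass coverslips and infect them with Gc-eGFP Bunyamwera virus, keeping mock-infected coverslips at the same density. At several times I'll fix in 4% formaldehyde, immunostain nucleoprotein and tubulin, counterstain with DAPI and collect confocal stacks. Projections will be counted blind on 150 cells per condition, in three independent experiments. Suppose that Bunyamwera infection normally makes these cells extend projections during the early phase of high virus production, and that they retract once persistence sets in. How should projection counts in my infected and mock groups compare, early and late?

Bunyamwera virus infects C6/36 cells without killing most of them, with an early burst of production followed by persistence at lower output. If projections follow that burst, their numbers should rise and then fall while the cells remain infected. Mock cells will have some processes of their own, and these can change as the coverslips fill, so compare groups at each time point.

Could the eGFP on Gc be responsible for the shape changes? In this virus it replaces part of the N-terminal region of Gc that is dispensable for growth in culture, and the virus still assembles and spreads. Since you are supposing that ordinary infection produces the projections, the tag would have to abolish that response or prevent retraction to overturn the prediction. There is no particular reason to expect either. Somewhat slower growth could delay or lower the peak, but sampling at several times accommodates that, and the direction would be unchanged.

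Early on, infected coverslips should therefore show clearly more projections per cell, and a higher proportion of cells bearing them, than matched mocks, with the projections arising mainly from nucleoprotein-positive cells. Late, once persistence is established, infected counts should fall back to about the mock level even though nucleoprotein remains detectable. Mock counts should stay comparatively low throughout, giving a large infected-minus-mock difference early and little or none late.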